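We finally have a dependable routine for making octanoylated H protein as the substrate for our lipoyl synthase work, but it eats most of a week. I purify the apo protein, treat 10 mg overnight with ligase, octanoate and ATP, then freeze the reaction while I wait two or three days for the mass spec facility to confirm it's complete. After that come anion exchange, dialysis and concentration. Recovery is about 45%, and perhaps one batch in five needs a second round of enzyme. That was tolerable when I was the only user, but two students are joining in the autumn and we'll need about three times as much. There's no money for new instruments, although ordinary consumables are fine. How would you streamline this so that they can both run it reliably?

I'd replace the mass spec wait with a same-day gel, trying ordinary 12% SDS-PAGE first. Octanoylated E. coli H protein runs visibly below apo despite gaining 126 Da, as mass predicts mobility poorly for such small, acidic proteins. Just quench a sample in SDS loading buffer and run it beside apo. Other H proteins may not shift the same way, so also try a 15 to 20% native gel, where losing a positive charge moves the modified form ahead, and keep whichever separates them better. Validate this once against batches already checked by MS, including a lane spiked with 5% apo to show what you can detect. You can then check the overnight reaction in the morning, top up the enzyme if needed, and load the column that afternoon without freezing. Keep MS for the final pool, while other work carries on.

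Next, make fewer, larger batches. Treating 30 to 60 mg at the same concentrations takes little extra effort if your column has the capacity. Freeze single-use aliquots so that everyone shares one lot. The occasional stalls may reflect ageing ligase or ATP, so aliquot those too, and try doubling the ligase in a small pilot.

To improve recovery, measure protein after each step once. I'd suspect narrow pooling or the concentrator first. If the gel shows complete conversion, try a steep salt step that still resolves the ligase, followed by a desalting column in place of dialysis. The pool may be concentrated enough already, and you can desalt straight into degassed buffer for the synthase work. If you still need a concentrator, use a 3 kDa cutoff. If only the ligase is His-tagged, a nickel pass and desalting could replace anion exchange entirely.

If demand grows further, try coexpressing H protein with LplA in an E. coli lipA mutant fed octanoate, keeping the medium free of lipoate. That removes the separate reaction, but needs development and an MS check for apo and lipoylated protein.

Before autumn, write a one-page protocol with a photo of a passing gel, set aside apo and modified standards, and compare the first new lot with an old one in your synthase assay. Expect about two days from apo protein to aliquots.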